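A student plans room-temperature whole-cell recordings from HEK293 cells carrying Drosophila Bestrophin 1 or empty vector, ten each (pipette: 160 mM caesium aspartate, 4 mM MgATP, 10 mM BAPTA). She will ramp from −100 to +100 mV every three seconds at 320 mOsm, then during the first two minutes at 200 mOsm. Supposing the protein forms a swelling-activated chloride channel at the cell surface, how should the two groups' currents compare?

If I imagine this giving the wrong answer despite good seals and sensible vector controls, my first suspect is the native volume-regulated anion current of HEK293 cells. A step to 200 mOsm with ATP in the pipette will activate it. Empty vector measures its usual contribution, but cannot show whether bestrophin expression makes it larger or faster.

How much room does that have here? At room temperature, the native current generally starts after a lag and builds over several minutes. The first two minutes should catch its early rise, well short of its eventual size. To mimic a large, prompt additional current, the fly protein would have to accelerate an unrelated human channel considerably. I cannot exclude that from amplitude alone, but given the premise that bestrophin is itself a surface channel, direct conduction is the simpler explanation. Ramps every three seconds should resolve the onset, and the native current's outward rectification offers a further comparison.

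I also wonder about 10 mM BAPTA, because bestrophins respond to calcium. Chelation would defeat the experiment if swelling acted only through a calcium rise. However, fly Bestrophin 1 can respond to swelling with calcium strongly buffered, so I expect BAPTA mainly to limit calcium-activated background.

I therefore expect the bestrophin cells to develop an earlier and clearly larger current during those two minutes, with vector cells showing a smaller, gradually rising one. Currents at 320 mOsm should be comparatively small, although overexpression may add some basal conductance. With aspartate inside and a chloride bath, the evoked current should reverse at a negative potential and be outward at positive voltages. I would compare the increase over each cell's baseline in pA/pF at matched times, since the native current may obscure the difference later. To establish independently that bestrophin forms the pore, she would need something further, such as a pore mutation that changes selectivity.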